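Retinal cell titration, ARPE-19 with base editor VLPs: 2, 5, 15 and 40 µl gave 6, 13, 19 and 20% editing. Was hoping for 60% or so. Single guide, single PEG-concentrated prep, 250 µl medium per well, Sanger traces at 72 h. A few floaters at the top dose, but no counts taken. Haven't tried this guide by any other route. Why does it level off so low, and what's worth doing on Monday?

My best bet is a guide or site that edits poorly during the brief pulse a VLP provides, although one titration can't separate that from delivery. More volume is unlikely to help.

On Monday, check that your base sits around positions 4 to 8 (PAM at 21 to 23). Then transfect editor and guide plasmids into 293Ts, and put 2, 5 and 15 µl of your prep on both 293Ts and ARPE-19. Also start a prep with a proven guide, such as HEK site 2. Harvest the treated cells at 72 h, with untreated controls.

If transfection edits poorly, change the guide or editor. If it works but the VLPs are weak in both lines, suspect the prep, and blot for editor loading and cleavage before remaking it. For a poorly loaded cytosine editor fused to native MLV Gag, human codon optimization of that Gag segment may improve supply. If the proven guide works well in VLPs, yours probably needs a faster editor or better window position.

If only ARPE-19 lags, suspect uptake. Use cells at 30 to 50% confluence and spin the particles on at 800 g for 45 minutes, with and without 4 µg/ml polybrene.

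PEG carryover could also flatten the top dose, so count cells, keep the prep below 10% of the volume and change the medium next morning. If counts fall, pellet through 20% sucrose. Should you just need edited cells, try two or three 15 µl doses 48 h apart.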